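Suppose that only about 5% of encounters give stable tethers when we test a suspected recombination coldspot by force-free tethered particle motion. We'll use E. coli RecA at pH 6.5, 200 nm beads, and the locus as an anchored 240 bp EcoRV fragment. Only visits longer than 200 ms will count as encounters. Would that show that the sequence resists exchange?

Best answer: Passing beads could inflate the denominator, but your time cutoff already excludes free diffusion. The trouble is that you would credit sequence with an effect that shape can produce. A substrate sealed at both ends may admit few invaders whatever it encodes, probably because they lack a starting point.

EcoRV cuts blunt, and about 5% is normal for short, fully duplex targets in this assay at pH 6.5. At pH 7.5 they barely react. You would be calling an ordinary result a coldspot.

Compare the locus with a control sequence of equal length, building both with 35–40 unpaired nucleotides, complementary to the invader, at each end of the anchored strand. Keep the locus in the paired middle and gel-purify the hybrids. The control should reach about 10–20%, with little RecA-independent capture, so a shortfall becomes informative. If your hypothesis concerns initiation within intact duplex, keep both blunt at pH 6.5 and record about three times as many encounters.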